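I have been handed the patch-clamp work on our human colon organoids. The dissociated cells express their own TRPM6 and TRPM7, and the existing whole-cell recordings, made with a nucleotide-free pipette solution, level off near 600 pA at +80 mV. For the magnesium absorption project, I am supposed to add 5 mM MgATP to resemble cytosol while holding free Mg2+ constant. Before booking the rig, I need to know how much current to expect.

It is tempting to keep 600 pA, since overexpressed TRPM6/TRPM7 reportedly ignores MgATP. But my channels are native, and native TRPM6 only doubles the IC50, from about 1.5 to 3.2 mM. Matching free Mg2+ won't prevent this inhibition. I'll use I = I0 / (1 + ([MgATP]/3.2)^1.8), with MgATP in mM, which leaves about 30%, or 180 pA. Those constants belong to mouse trophoblast stem cells, and if my cells have little TRPM6, I could get nearer 60 pA. I'll alternate both solutions in a pilot before settling cell numbers.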